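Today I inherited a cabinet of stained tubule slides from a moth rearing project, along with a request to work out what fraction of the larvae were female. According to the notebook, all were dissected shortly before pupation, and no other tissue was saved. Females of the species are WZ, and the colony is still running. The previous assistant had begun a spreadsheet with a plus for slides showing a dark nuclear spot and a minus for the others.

It is tempting to finish the column and read every minus as a male. But that assumes females still display their W body just before pupation, and I do not know that for this species. Some moths keep one large body at high ploidy. In Lobesia botrana, though, a body that is plain in young larvae can shrink from view by the fifth instar. Those descriptions are qualitative and each rests on one colony or population, so I cannot take an error rate from them.

What I need most is a set of known females at the age of the archived animals. First, then, I will take late larvae from the colony and sex them by ovaries or testes. I will fix their Malpighian tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein, and ask someone to hide the labels. The share of females I recognise will be my sensitivity, s. The males will show whether I ever see a body that should not be there.

Next I will read the archive, covering many nuclei per animal. Even a little body counts as female if it is consistent. If my known females were reliably positive, a minus can mean male. If they were not, it means undetermined. I can hunt through the smaller nuclei, but that rescue is unvalidated, so slides that stay blank stay undetermined.

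Then comes the arithmetic. With N slides, F females and U undetermined, I will give the range F/N to (F+U)/N. I must not delete the uncertain rows, since the males are among them. If no known male fooled me, I can add F/(N × s) as an estimate for the whole collection, though never as a verdict on one slide. Landing near one half would prove nothing about my reading.

For future collections, I will recommend third instars with their own sexed controls, or a gonad check before anything is thrown away.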